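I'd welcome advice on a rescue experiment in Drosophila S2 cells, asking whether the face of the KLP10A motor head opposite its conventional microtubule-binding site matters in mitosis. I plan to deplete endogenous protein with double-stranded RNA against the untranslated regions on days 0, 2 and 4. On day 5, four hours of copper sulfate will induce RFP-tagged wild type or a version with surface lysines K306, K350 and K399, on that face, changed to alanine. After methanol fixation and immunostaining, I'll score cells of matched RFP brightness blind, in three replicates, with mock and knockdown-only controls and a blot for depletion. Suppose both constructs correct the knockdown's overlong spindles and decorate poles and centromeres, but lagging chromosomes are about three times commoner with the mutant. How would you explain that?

Correction of spindle length shows that the mutant folds and depolymerizes microtubules well enough to do that job in cells. Its presence at poles and centromeres argues against failed targeting. Could the lagging simply reflect different amounts of protein, since copper induction varies widely between cells? That would require the mutant cells you score to contain systematically more or less motor, and matching RFP brightness guards against this. Both groups also share the knockdown, copper and tag.

The difference therefore points to the three lysines. A positively charged patch opposite the conventional binding site is well placed to contact a second, acidic tubulin surface. This could help KLP10A grip neighbouring protofilaments or microtubules while it releases incorrect kinetochore attachments or shortens kinetochore fibres in anaphase. Weakening either process could leave chromosomes behind, although fixed cells cannot tell you which is affected or identify the binding partner.

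The best explanation is a separation of function: this face of the head is needed for reliable chromosome segregation, but these lysines are largely dispensable for localization and spindle length control.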